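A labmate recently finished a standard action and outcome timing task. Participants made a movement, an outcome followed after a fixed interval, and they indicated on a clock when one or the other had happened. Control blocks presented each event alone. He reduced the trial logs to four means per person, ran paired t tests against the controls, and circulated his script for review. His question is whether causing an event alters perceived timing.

The script tests whether reports shifted, but even a tiny p value leaves the reason open. Someone who occasionally reports the other event shifts both means inward by approximately their mistake rate multiplied by the interval, with perception unchanged.

He should return to the complete logs and measure every report from the movement. Each participant's control means and variances define two normal densities, with the interval added for the outcome. Those alone are the null model. The false-report model gives weight 1 − p to the requested event's density and p to the other, using one p for both judgments. Causal-inference models instead fit a prior probability that the events are linked, and pull the estimates together either on some trials or by a weighted amount on all trials.

He should maximize each likelihood per participant and compare AIC, counting differences below about 2.5 as undecided. Before fitting, he should commit to presenting results with and without those who favor false reports, since a minority can dominate a pooled fit. Favoring that model does not prove that someone lacks binding.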